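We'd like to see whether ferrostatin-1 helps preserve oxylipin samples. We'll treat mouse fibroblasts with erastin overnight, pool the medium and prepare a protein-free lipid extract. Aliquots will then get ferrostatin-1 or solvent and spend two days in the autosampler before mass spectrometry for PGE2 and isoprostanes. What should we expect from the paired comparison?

Subtracting an inhibited sample from an uninhibited one goes wrong when the inhibitor also reaches a second process feeding the measurement. In cultures, ferrostatin-1 can do just that, lowering healthy cells' prostaglandin release and making its protection look greater than it is.

That requires cells making prostaglandins. Your compound goes into an extract with neither cells nor enzymes, so there is no biosynthesis to suppress, and no cellular consumption to differ between vials.

If lipids oxidise during the wait and ferrostatin-1 prevents it, expect lower isoprostane readings in the treated vials. If the extract is stable anyway, the pairs should agree. Run the comparison as planned, and read any difference as arising after extraction.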